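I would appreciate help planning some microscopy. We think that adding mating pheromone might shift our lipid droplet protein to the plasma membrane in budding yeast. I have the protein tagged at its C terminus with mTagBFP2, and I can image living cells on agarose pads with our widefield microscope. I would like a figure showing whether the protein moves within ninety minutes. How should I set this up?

Begin by building the same C-terminal fusion with GFP, preserving promoter, linker and copy number. You need it because many organelle proteins carrying mTagBFP2 can display an on-and-off surface ring in live yeast, which could pass for a pheromone response. Image both strains together, with and without pheromone, on several days, recording each day's fraction of ringed cells. The tag probably produces such rings, but when you see them, test for background with the untagged parent, using identical treatment, pads and settings. Report a shift only if pheromone repeatedly increases surface GFP too.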